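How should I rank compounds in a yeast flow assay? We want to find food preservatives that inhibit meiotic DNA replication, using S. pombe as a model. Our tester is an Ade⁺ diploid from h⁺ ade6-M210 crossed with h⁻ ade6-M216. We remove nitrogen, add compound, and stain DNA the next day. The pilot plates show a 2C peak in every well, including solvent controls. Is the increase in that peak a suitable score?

A starved diploid stays at 2C if it expresses only one mating type, whether or not an inhibitor is present. Testers made your way contain such cells, plus cells that mate and add to the higher peaks. A preservative that merely reduces mating or clumping could therefore score as a hit, even after solvent subtraction.

Replace the tester before screening. Start with prototrophic mat1-P and mat1-M haploids that both carry H1Δ17, which prevents mating-type switching. Link natMX to one mat1 allele and hphMX to the other. Cross them on malt extract, streak the next day onto yeast extract with nourseothricin and hygromycin, and begin each assay from a fresh colony. Resistance to both drugs demands both alleles, which adenine selection never did.

Score singlets, include a mei3Δ version as your 2C reference, and inspect hits under the microscope, since DNA content alone does not identify meiosis.

Switching is the likely source of the mixture, though that is unproven. You can check your own tester with map3 and mam1 promoter reporters in different colors. Most starved cells should show both.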